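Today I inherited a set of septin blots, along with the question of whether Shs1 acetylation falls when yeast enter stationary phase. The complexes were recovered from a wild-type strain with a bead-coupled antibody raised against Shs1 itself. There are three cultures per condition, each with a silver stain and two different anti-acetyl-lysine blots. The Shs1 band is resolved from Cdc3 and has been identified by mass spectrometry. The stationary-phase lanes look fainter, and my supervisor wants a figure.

Weak Shs1 acetylation would make me question the construct if the protein carried a terminal tag. C-terminal GFP, and apparently even a short epitope, can suppress the signal, which is the reason for recovering Shs1 through a tagged partner. These cells are wild type, though, and the antibody captures Shs1 itself. Nothing was fused to the protein while it was being modified, so I can analyze the direct immunoprecipitations as they stand.

I'll choose unsaturated exposures, subtract local background, and measure the acetyl-lysine signal at the Shs1 band. Then I'll divide by the amount of Shs1 in the matching silver-stained lane, provided the stain is in its linear range. That division matters most here, since stationary cultures might simply have yielded less protein.

The figure will show each culture's ratio by growth phase, with a separate panel for each antibody. If the ratios fall consistently, I'll report reduced detectable acetylation in stationary phase. If they hold steady, lower recovery explains the faint lanes. No new strain is needed.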